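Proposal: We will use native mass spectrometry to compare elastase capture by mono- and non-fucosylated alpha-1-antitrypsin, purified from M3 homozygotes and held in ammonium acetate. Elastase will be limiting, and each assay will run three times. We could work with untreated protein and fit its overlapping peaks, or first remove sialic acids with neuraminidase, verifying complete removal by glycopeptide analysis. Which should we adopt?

Review: Many readers will fear confusing one sialic acid with two fucoses, but verified complete digestion disposes of that.

A subtler issue is that the molecule would be pared down before its function is tested. A retained part can stop contributing when the neighbours through which it works are gone. In the M1V variant, core fucose favours elastase complexes, probably by positioning the sialylated glycan tips, and neuraminidase erases the advantage while leaving the fucose attached.

For that to mislead, however, the intact protein must have an advantage to lose. The applicants use M3, which shows no fucose effect even when sialylated.

I recommend the neuraminidase route for its cleaner spectra. Pair peaks 146 Da apart, divide complex by free inhibitor intensity for each, and compare the two ratios across the three runs. They should agree.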